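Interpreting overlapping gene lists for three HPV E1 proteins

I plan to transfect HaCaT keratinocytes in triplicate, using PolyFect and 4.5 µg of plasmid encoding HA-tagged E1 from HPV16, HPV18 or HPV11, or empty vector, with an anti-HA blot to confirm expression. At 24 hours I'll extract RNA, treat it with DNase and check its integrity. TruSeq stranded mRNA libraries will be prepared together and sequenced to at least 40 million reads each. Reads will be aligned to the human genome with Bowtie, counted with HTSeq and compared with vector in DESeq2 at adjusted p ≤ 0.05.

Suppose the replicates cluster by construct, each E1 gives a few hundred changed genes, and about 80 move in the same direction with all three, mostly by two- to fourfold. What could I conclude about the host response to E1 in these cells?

DESeq2 compares each gene with itself across samples, so biases from poly(A) selection, amplification or mapping largely cancel when libraries are prepared and analysed together. Bowtie will miss many reads spanning splice junctions, but it does so in vector and E1 samples alike, which mainly costs sensitivity. DESeq2 also shares variance information across genes, making triplicates adequate for two- to fourfold changes at this depth.

Could processing or chance still produce your overlap? It would have to shift about 80 genes substantially and consistently between the vector and E1 libraries. With intact RNA, one preparation batch, clustered replicates and a 5% false discovery rate, that is unlikely, although a few individual calls may be wrong.

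You could therefore conclude that expressing each E1 alters host mRNA abundance in HaCaT cells at 24 hours, and that about 80 genes form a response shared by high-risk HPV16 and HPV18 and low-risk HPV11. Genes on only one list are candidates for type-specific effects, which you can test by contrasting the E1 groups directly.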